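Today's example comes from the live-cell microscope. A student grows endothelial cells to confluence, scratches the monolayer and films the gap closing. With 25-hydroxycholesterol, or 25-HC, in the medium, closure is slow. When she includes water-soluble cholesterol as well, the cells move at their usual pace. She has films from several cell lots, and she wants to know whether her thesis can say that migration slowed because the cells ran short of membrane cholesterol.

A sterol biologist would spot that her inhibitor works through a reversible control system, and that nothing in the films shows it still working in the rescued wells. You learned that both sterols repress SREBP-2, so you expect the pair to keep synthesis off. Yet soluble cholesterol can bring back the very genes that 25-HC silenced. She may simply have cancelled her treatment.

That can happen in activated T cells, for unknown reasons. For endothelium, she has to find out.

She should treat each lot with vehicle, 25-HC, cholesterol and the combination, then run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7. Subtract the reference Ct from the target Ct to get ΔCt, take 2^(−ΔCt), and divide by that lot's vehicle value.

Now look at the combination. If the genes remain low while the gap closes, cholesterol probably bypassed the block. If they rebound, she cannot separate cholesterol supply from restarted synthesis or neutralised 25-HC. Her thesis can then say that cholesterol counteracted 25-HC, and upstream intermediates remain in play.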